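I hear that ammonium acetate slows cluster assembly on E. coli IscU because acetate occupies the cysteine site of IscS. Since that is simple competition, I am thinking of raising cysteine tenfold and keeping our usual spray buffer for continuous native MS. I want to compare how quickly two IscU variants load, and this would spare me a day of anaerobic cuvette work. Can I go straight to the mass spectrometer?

Keep the cuvette day. The inhibition is real, but competition at the cysteine site is only one possible explanation. Acetate might compete for ferrous iron, or part of the trouble might be common to ammonium buffers, such as weak buffering or faster cluster loss. Extra cysteine is therefore no assured cure.

Measure anaerobic assembly at 456 nm over about 25 minutes in 200 mM ammonium acetate, 200 mM ammonium formate, and 50 mM Tris with 150 mM NaCl. Match protein and reagent concentrations and check that each is at pH 8.0. You can test your idea too, provided the extra cysteine also goes into a Tris/NaCl reference.

If acetate equals its reference, use it. If formate is clearly ahead of acetate, first try this anaerobic recipe unchanged: 200 mM ammonium formate, pH 8.0, with 10 µM zinc-depleted IscU, 0.2 µM IscS, 20 µM ferrous ammonium sulfate, 50 µM L-cysteine and 2 mM DTT. If both are equally behind, run your variants in Tris/NaCl and exchange timed samples into acetate for spraying.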